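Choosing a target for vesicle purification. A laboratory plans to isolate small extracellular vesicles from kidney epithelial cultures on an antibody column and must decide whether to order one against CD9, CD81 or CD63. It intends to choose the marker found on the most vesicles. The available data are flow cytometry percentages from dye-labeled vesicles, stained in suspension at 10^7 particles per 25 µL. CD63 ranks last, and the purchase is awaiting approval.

The ranking may reflect the staining conditions. Small reactions can understate CD63 positivity about fourfold while sparing CD9 and CD81, and doubling antibody concentration may not correct this. Before ordering, restain for each marker in 25 and 100 µL, crossing 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles and gating on concentration-matched isotypes. Rank the markers only once additional antibody, additional volume and lower input all cease to raise their percentages. Because the effect is documented for just one cell line, its size must be determined locally.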